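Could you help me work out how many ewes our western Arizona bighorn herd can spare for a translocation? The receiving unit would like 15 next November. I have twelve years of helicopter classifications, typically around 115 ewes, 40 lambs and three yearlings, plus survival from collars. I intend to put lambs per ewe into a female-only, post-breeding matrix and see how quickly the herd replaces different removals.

Settle recruitment before simulating removals. Forty lambs should leave about 20 yearlings even at 50% survival, and you record three. The rest are probably mostly in your ewe column, in which case an adults-only ratio understates the herd's ability to recover.

1. Confirm that the gap persists across years after allowing for flight coverage.
2. Recalculate R as lambs divided by ewes plus yearlings of any sex.
3. Give adult females R and yearling females 2R, then halve both for daughters. Pooling alone barely moves your ratio. The yearling term does the real work, representing both sexes in the denominator. It returns the counted lambs provided the sexes contribute equally and the model's yearling proportion matches the survey's.
4. Inspect flight photographs. If many yearling males are tallied as rams, lower the 2, since doubling would promise ewes you cannot spare.
5. Simulate removals of 0, 5, 10 and 15 ewes.

This version isn't proven to forecast better, so check it against your abundance estimates. Then offer the largest removal that keeps the herd above its management minimum under pessimistic survival.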